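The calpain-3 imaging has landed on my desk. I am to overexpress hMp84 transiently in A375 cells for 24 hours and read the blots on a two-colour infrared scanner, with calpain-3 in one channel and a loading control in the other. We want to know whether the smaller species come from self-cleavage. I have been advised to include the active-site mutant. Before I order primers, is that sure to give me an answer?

It will reliably tell me whether a fragment can form without the construct's own active site. C42S abolishes protease activity while leaving cleavage sites available to other enzymes. In A375 cells, that mutant gives comparable full-length protein and much the same fragments as wild-type hMp84. Scanning fluorescence changes nothing about this, since a wild-type lane still shows only sizes and amounts.

The comparison will not name whatever makes the fragments. Nor would a band confined to the wild type prove direct self-cleavage, because it could arise through the cell death that the active enzyme causes.

That is enough for my job, so I will make C42S in our hMp84 plasmid, sequence it, and transfect it alongside wild type and empty vector. The wild type detaches cells, so I will collect floating and attached cells separately and run both on one gel. After checking the loading channel, I expect signal near 84 and 60 kDa from both constructs. I will report every shared fragment as not requiring hMp84's own activity.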